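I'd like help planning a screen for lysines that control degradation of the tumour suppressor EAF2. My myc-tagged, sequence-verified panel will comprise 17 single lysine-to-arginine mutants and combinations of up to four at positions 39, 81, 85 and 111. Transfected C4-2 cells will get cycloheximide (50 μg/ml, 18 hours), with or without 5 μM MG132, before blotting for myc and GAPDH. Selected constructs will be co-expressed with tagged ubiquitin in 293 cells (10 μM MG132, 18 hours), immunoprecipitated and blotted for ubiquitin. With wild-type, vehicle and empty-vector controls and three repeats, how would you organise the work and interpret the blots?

Arginine keeps lysine's positive charge but cannot accept ubiquitin, so removing an important attachment site should slow degradation. Could the substitutions misfold EAF2 instead? One to four such conservative changes are unlikely to, and misfolding usually accelerates turnover, the opposite of what you are screening for.

Run the 17 singles first, with wild type on every blot, then the combinations. Split each transfection among vehicle, cycloheximide, and cycloheximide plus MG132. Normalise myc to GAPDH, express it relative to that construct's vehicle lane, and compare the fraction remaining across the three repeats. Wild type should fall and be rescued by MG132. A hit will persist and gain little from MG132.

Take the hits, the quadruple mutant and wild type into 293 cells. Lyse under denaturing conditions and normalise the ubiquitin smear to immunoprecipitated EAF2. Greater stability with a weaker smear identifies a likely attachment site controlling degradation. An effect confined to combinations indicates redundant lysines, while a residual smear on the quadruple mutant points to additional acceptor sites.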